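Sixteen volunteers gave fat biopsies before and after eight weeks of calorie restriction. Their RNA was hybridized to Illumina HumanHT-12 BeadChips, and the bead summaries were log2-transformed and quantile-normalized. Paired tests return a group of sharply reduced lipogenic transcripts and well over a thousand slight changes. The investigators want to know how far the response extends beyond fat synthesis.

Write a measured log2 value as x = t + d(t) + e, where t is true expression, e is noise, and d is that array's smooth distortion from labeling, hybridization and processing. Quantile normalization need not remove d. When real changes run mostly downward, forcing identical distributions can itself displace unchanged genes.

Pairing cancels each person's baseline, but the two biopsies have different distortions. Any consistent difference gives unchanged genes a small, reproducible shift, potentially producing most of the hits. Inconsistent differences inflate variance instead.

Because d depends on intensity, it appears as a tilt or bend when the mean after-minus-before difference is plotted against average intensity. Inspect that first, along with each array against a reference r, each probe's mean across arrays with 25% trimmed from each end. Flat plots need no correction.

For an unchanged gene, M = x − r is just relative distortion plus noise. For a regulated gene it also contains biology, so the distortion must be estimated from unchanged genes. A monotonic distortion preserves order, which means that these can be recognized by their stable ranks.

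Therefore, remove controls, rank the N remaining probes within arrays, and eliminate the (N − 5000)/4 with the largest rank variance across all 32 arrays. Regulated genes push their neighbors' ranks around, so re-rank and repeat until four rounds leave 5,000.

For each array, regress their M on A = (x + r)/2 by lowess with span 0.25, giving f(A). Verify that it follows the points, widening toward 0.5 if coverage is uneven. Interpolate, compute x − f(A) for every probe, and confirm flatter plots and reduced replicate variance. Then repeat the paired tests and compare lists.

The argument requires plentiful unchanged genes throughout the range, and leaves uniform shifts and gene-specific batch effects unresolved. Its empirical support comes from Affymetrix data and simulations, so those final checks matter on BeadChips.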